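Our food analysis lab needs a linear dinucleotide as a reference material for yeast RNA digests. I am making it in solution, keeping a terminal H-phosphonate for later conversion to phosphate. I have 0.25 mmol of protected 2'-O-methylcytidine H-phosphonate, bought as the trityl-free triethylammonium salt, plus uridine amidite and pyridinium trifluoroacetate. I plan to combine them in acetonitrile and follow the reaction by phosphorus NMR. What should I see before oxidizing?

Look for a phosphite triester near 140 ppm alongside the retained H-phosphonate at about 0–6 ppm. With your plan, both could be weak because the salt may stay largely undissolved. Increasing or replacing the activator would leave that problem in place. I would put the material through detritylation conditions anyway, provided its protecting groups tolerate acid.

1. Take it up in 3 mL of dichloromethane, add 45 µL of water and 3 mL of 6% dichloroacetic acid in dichloromethane, and stir for 10 minutes.
2. Add 0.36 mL of pyridine, strip the solvent, and dry down three times from anhydrous acetonitrile. Keep the residue crude, because its pyridinium salt is probably what promotes coupling.
3. Add about 0.6 mL of dry acetonitrile and make sure everything dissolves.
4. Add 0.33 mmol of amidite in enough acetonitrile to reach 2.5 mL, omitting your activator. Take the spectrum after 10 minutes.
5. Oxidize for 30 minutes with 0.75 mmol of tert-butyl hydroperoxide.

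The benefit is unproven for your compound. If the untreated salt dissolves readily at 0.1 M, try a little each way.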